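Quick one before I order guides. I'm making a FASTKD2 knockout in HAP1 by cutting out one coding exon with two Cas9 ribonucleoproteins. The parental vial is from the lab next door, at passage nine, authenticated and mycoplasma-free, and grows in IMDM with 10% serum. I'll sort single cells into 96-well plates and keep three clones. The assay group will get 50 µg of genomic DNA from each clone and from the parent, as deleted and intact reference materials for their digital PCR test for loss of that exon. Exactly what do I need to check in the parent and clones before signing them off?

The deliverable is DNA, so the acceptance criteria should concern what a digital PCR counts. Fifty micrograms represents about fifteen million haploid genomes, obtainable from a few flasks even if FASTKD2 loss slows growth. Expansion from one cell takes roughly 24 doublings, which dilutes any free excised fragment to irrelevance.

HAP1 readily becomes diploid, but that does not compromise this material. Whole-genome doubling increases target and reference together, leaving their ratio and the copies per microgram unchanged. A cell already diploid when edited could retain one intact allele, but a direct test for the exon catches that, as it does a mixed clone. Ploidy sorting would add nothing. Nor would a western blot or respiration assay, since nobody is relying on loss of function, and the parent is already authenticated and mycoplasma-free.

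A deletion-sized PCR band alone would be inadequate, however. Short products outcompete long ones, and an excised exon can invert on another allele or integrate elsewhere. Such a clone could be a perfectly good functional knockout while still supplying the sequence that the assay detects. An amplicon inside the deleted segment settles this regardless of location. About 30 ng supplies nine thousand genome copies, ample to expose a retained copy or one percent intact cells.

The parent needs only to show the expected sequence and dosage. The reference locus should lie outside the duplicated chromosome 15 segment in HAP1, which would make an intact exon read as half dosage.

Order the guides, with cuts flanking the assay amplicon. Sequence a PCR product spanning the locus in the parent and each clone. On the final DNA, require exon-specific digital PCR to give no-template background in clones and about 1:1 in the parent, against a single-copy reference outside chromosome 15. I would confidently sign off on those results.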